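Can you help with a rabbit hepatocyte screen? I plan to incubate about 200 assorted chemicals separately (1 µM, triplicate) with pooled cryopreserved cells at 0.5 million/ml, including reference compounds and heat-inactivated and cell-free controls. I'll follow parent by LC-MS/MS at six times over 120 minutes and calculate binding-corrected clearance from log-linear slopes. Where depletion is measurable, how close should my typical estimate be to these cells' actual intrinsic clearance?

A log-linear slope gives intrinsic clearance when the unbound substrate concentration is well below Km, so the first thing to consider is whether 1 µM is low enough. The measured value is approximately the true value multiplied by Km/(Km + C). At a Km of 10 µM you would be about 9% low, and at 5 µM about 17% low. A twofold underestimate needs a Km around 1 µM. Most xenobiotic-metabolising reactions have Km values of several to hundreds of micromolar, and both binding and depletion take the free concentration below your nominal dose. A few high-affinity substrates will be underestimated, but saturation should barely move the typical result across 200 assorted chemicals. I would keep 1 µM.

The rest of the design supports good estimates. Your heat-inactivated and cell-free controls identify loss through instability or adsorption, the reference compounds confirm metabolic activity, and six times in triplicate define a slope well. At 0.5 million cells/ml, a 60-minute half-life corresponds to about 23 µl/min per million cells before binding correction. Half-lives of roughly 15 to 120 minutes should give slopes precise to around 10–20% with ordinary LC-MS/MS performance. Precision falls when only about a fifth of the parent disappears, or when it vanishes within the first couple of samples. The binding correction adds little error for weakly bound chemicals and more for very lipophilic ones, because any proportional error in the unbound fraction carries through to clearance.

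Where depletion is clearly measurable, your typical estimate should be close to these cells' actual intrinsic clearance. As a rough expectation, it will be within 20–30%, with most compounds within twofold and no substantial bias from saturation across the set.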